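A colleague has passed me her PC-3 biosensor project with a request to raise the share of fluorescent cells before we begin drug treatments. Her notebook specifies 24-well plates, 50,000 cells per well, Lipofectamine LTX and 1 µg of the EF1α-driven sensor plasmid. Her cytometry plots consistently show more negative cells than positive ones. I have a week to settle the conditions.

The usual optimization varies lipid around a standard DNA dose, and its flaw is that it never asks whether that dose is far too high. PC-3 is good at taking up plasmid and quick to mount an interferon response to it. A tenth as much DNA can quiet that response severalfold and leave roughly two thirds of cells expressing.

So I'll fix LTX at 2.75 µL and step the plasmid through 1, 0.5, 0.25, 0.1 and 0.05 µg, three wells apiece. No carrier goes in, since the cells could react to that as well. At 24 and 48 hours I'll score positives, intensity and live cells, then keep the lowest plateau dose at which the biosensor is bright enough to read. I expect about 0.1 µg.

Spare wells and a lipid-only control will go to IFNL1 RT-qPCR. Even if transcripts drop, I can't rule out better complexes as the reason for any gain. The effect hasn't been established across constructs, so I'll repeat the winning condition before handing it back.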